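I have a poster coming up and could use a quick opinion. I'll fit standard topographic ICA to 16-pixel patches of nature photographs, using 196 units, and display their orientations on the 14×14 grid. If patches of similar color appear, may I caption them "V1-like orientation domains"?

Replot first, placing unsmoothed orientation colors at each filter's Gabor-fitted center. This model's grid patches disappear there. Absent global retinotopy is the likely reason, though scatter and sparse coverage might suffice. That alone can't rule the model out, since real V1 isn't established to fare better.

Compare neighbors' orientation similarity with shuffles, and do the same for synthetic domains at your density with V1-like size and scatter. Keep "V1-like" only if the synthetic map clearly beats shuffling and yours clusters about as strongly. Otherwise, write "orientation domains on the model grid."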